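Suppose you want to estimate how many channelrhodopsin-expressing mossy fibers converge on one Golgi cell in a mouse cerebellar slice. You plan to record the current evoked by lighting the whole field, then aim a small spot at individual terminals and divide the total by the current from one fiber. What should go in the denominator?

If inputs sum linearly, the mean total is I = Npa, with N fibers, success probability p and successful amplitude a. Hence N = I/(pa).

Near threshold, successes arrive late and are roughly 40% of their higher-energy size. Using that amplitude would inflate N about 2.5-fold. So increase energy at each terminal until amplitude levels off.

Laboratories disagree about this effect, so interleave dark, near-threshold and plateau trials, scoring one common window. Discount small events occurring only at the dark rate. Unless threshold successes match plateau ones, take both a and p from the plateau.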